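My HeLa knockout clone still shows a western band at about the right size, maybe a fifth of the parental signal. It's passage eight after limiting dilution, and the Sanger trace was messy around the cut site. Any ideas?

My best bet is that one allele still makes protein. HeLa has three or more copies of many loci, so a messy trace is expected even in a true clone and doesn't show that every copy is disrupted. In order of likelihood:

1. One copy has an in-frame indel or is unedited. Choose another clone, or retarget with a guide in an essential domain.
2. The clone is mixed, which is common after limiting dilution. Reclone by single-cell sorting, particularly if the band has strengthened with passage.
3. The antibody recognises another protein of similar size. Try one against a different epitope, or see whether siRNA against your target reduces the band.
4. Exon skipping or a downstream start produces a slightly shorter protein. RT-PCR will reveal skipping, and deleting a critical region with two guides addresses both.

Start by running your trace and a parental trace through ICE or TIDE, then use amplicon sequencing if the fit is poor. Wild-type or in-frame alleles point to the first two causes, which immunofluorescence can separate if your antibody is suitable: uniformly weak staining suggests a surviving allele, while scattered bright cells suggest a mixture. If you find only frameshifts, do the siRNA test next. Meanwhile, thaw any sibling clones, since you'll want two independent knockouts anyway.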